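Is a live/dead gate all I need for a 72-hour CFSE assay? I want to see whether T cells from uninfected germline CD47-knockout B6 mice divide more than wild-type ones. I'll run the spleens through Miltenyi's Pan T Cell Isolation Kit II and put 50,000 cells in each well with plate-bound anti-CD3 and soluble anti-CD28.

No, you need lineage markers too. The kit misses immature NK cells because they don't display its targets, and your knockouts have more. NK1.1+ cells will also dilute CFSE, especially in knockout wells.

Check CD3, CD4, CD8 and NK1.1 in both genotypes before labeling and again at 72 hours. Marked or mismatched contamination means any difference also needs confirming with further-purified cells. Load each well with 50,000 divided by that sample's CD3+ fraction, and report CFSE dilution only for CD4+ and CD8+ cells that are negative for NK1.1.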